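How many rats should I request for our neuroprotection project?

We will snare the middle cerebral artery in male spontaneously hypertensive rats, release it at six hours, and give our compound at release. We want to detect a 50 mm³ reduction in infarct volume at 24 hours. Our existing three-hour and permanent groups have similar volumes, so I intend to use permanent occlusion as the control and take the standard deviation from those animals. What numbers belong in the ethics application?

That calculation would power the wrong comparison and could make a useful compound look harmful. In this model, six-hour release can produce about 1.5 times the permanent volume. Your three-hour result shows that reflow has stopped helping, but damage from reflow can begin later. A compound that removed a fifth of the enlarged infarct would still leave it 20 percent above your proposed control.

1. Add a vehicle group released at six hours and make it the primary comparator. This matters more than anything else. Keep the permanent group to show what reopening itself does.

2. Pilot the two control conditions first. The expected excess rests on small groups from one laboratory, and reports elsewhere are mixed. Pilot any other late release time separately.

3. Start with an SD of 40 to 45 mm³. For 80 percent power at a two-sided 5 percent level, n ≈ 16 × (SD / difference)² + 1. Using 45 and 50 gives 14 per group, or 42 for three equal groups. Add pilot animals, shams and an allowance for exclusions, then revise using your pilot SD.

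4. Confirm reflow by eye and collect every brain 24 hours after occlusion begins. Match anesthesia and feeding. Check glucose before release, because it rises when fasted rats eat between operations.

5. Calculate volume by summing (contralateral hemisphere area − surviving ipsilateral area) × slice thickness. Do not expect this correction to erase the excess. Report swelling separately as the contralateral to ipsilateral hemisphere ratio, which drops below 1 with edema.

6. If the released controls exceed the permanent group, look for increased swelling and undamaged shams before blaming the surgeon. If they match, verify that the arteries reopened.

Limit the application's claims to the 24-hour outcome. Residual edema may contribute to the excess, and greater lasting tissue loss has not been established.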